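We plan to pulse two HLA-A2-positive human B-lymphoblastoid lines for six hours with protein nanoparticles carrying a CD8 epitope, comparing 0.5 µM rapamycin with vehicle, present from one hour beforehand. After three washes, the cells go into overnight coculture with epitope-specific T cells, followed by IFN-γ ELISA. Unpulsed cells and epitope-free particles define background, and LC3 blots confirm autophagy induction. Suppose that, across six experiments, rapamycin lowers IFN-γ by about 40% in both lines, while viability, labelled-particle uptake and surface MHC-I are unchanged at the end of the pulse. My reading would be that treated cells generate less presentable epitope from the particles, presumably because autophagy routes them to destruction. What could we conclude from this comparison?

A consistent reduction across six experiments and two lines would be credible, and unchanged viability, uptake and surface MHC-I argue against cell loss, reduced particle entry or general loss of class I at the end of the pulse. The background controls establish antigen dependence. However, IFN-γ reports epitope supply only if the T cells are equally able to respond in both cocultures.

That depends on the washes removing the rapamycin. They remove free drug, but rapamycin is lipophilic, accumulates in cells and binds tightly to FKBP12. Cells loaded for seven hours at 0.5 µM could release it overnight in close contact with the T cells. Since it acts at around nanomolar concentrations, carryover of well under one percent could matter. Direct suppression of the T cells could therefore plausibly produce the 40% fall, in both lines, with every listed control looking as described. Persistent mTOR inhibition could also make the B cells poorer stimulators regardless of processing.

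The LC3 blots do not separate these explanations, because autophagy would be induced under all of them. As it stands, the comparison would show that rapamycin pretreatment of the presenting cells lowers IFN-γ in coculture, without establishing reduced epitope generation or autophagic destruction.

I would hold to that narrower conclusion and add one control. Treat and wash cells identically, using epitope-free particles, then load them with a titration of the minimal peptide, including subsaturating doses that match the particle response. This bypasses processing while preserving any carryover. A similar reduction with peptide would point to an effect downstream of epitope generation. Overlapping peptide curves alongside a reduced particle response would support lower epitope delivery from the particles, with autophagy remaining a hypothesis about the cause.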